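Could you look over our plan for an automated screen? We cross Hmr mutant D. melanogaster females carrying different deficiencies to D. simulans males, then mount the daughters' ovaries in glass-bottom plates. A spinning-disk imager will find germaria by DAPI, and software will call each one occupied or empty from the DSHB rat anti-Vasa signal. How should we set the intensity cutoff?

Normally you would set it on melanogaster controls, but that could classify occupied hybrid germaria as empty. Your monoclonal misses simulans Vasa, the only form detected in these hybrids from the germarium through stage 3, so lowering the cutoff cannot help. Switch to an antibody that you have shown stains germaria of both parental species. Then set exposure and threshold on hybrid germaria, allowing for dim signal. The expression pattern is not established across genotypes, so keep the monoclonal in a second channel to see what it misses in yours.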